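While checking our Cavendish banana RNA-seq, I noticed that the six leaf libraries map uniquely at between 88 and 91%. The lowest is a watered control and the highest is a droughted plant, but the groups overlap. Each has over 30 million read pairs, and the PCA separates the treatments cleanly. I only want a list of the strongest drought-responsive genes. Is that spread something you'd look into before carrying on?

No, I'd carry on. Unique mapping of 88 to 91% is good for a triploid banana, and a three-point spread is ordinary variation between libraries. It doesn't track treatment, you have plenty of depth, and the PCA shows a clear response.

To get your list:

1. Give DESeq2 the raw gene counts from all six libraries, keeping genes with at least 10 counts in at least three samples. Its normalization handles the differences in mapped read totals.

2. Set watered as the reference level, so that positive fold changes mean induction by drought. Include block or harvest day in the design if both treatments were spread across them.

3. Test directly for large effects by setting lfcThreshold to 1 and alpha to 0.05, which asks for evidence of a change greater than twofold. If that leaves too few genes, use the default test and keep those with an adjusted p-value below 0.05 and an absolute log2 fold change above 1.

4. Rank the significant genes by shrunken fold change, using lfcShrink with apeglm, so that noisy, weakly expressed genes don't crowd the top. List induced and repressed genes separately.

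5. Plot the normalized counts for the top 20 or 30 in each direction, and favor genes where all the replicates agree.

If you already use edgeR, glmTreat does the same job and there's no reason to switch.

Expect dehydrins and other LEA proteins, PP2C phosphatases and galactinol synthases among the induced genes, with growth and photosynthesis genes often going down. The Banana Genome Hub has functional annotations, but download the release that matches your reference, because gene identifiers differ between assembly versions.

Keep the mean normalized count for each treatment beside the fold change in your final table. Genes that are almost silent in the controls can give enormous ratios, and those two columns show which ones actually reach substantial expression under drought.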